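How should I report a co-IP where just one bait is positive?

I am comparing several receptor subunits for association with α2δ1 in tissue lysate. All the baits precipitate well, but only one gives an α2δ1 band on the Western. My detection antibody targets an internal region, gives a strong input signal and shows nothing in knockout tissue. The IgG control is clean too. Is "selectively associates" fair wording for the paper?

It is too early for that wording. Your controls establish that the band is α2δ1. They cannot establish that the antibody sees the α2δ1 attached to every bait. Partners can carry differently modified pools, so a shared interaction may look selective, even on a denaturing gel.

Get one antibody against the α2 N terminus and another against δ1. Run a portion of each reduced eluate on a separate blot for each antibody, always with input and IgG lanes. Use gradient gels and 0.2 µm PVDF so you keep the small δ1 chain. Any bait that reproducibly gives both signals above IgG is associated, even if your original blot is blank. Reserve "no detectable association" for well-captured baits that are negative with everything.

This effect has not been widely documented, so check yours by loading equal N-terminal signals and seeing whether the internal signal still varies between baits. Glycosylation is one possible cause, but it is unproven, which is why PNGase F treatment cannot substitute for the extra antibodies.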